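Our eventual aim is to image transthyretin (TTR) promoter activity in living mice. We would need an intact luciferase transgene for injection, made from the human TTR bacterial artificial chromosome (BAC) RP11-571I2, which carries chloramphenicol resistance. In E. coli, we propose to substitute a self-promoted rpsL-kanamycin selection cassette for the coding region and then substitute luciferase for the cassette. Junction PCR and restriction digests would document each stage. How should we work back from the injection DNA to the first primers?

The transgene descends from the cassette-bearing BAC, so that intermediate must survive propagation. Luciferase has to follow TTR to use its promoter. The cassette brings its own promoter and disappears, leaving you free to point it either way. Copying the gene's direction is the natural choice, yet in RP11-571I2 that design fails at TTR, while the opposing design gives stable clones.

Homology arms determine where each cassette end lands. Call the 50 sense-strand bases preceding the start codon U and the 50 following the stop codon D. Reversal puts the kanamycin end beside U and the promoter end beside D. Therefore, written 5′ to 3′:

Forward primer = U + reverse complement of the cassette's last 24 bases.

Reverse primer = reverse complement of D + the cassette's first 24 bases.

Recombine, select with kanamycin and chloramphenicol, and confirm both junctions. Retransform into streptomycin-resistant DH10, regrow, and verify the pulsed-field digest and streptomycin sensitivity. After exchanging for luciferase, retransform, digest and sequence before injection.

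A student asks, "Does anybody actually know why turning it around helps?"

The mechanism is unknown. Direction itself is the likely cause, although new primers and a new PCR product could also cure a reagent fault. The reversed design works here under either explanation, so build it.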